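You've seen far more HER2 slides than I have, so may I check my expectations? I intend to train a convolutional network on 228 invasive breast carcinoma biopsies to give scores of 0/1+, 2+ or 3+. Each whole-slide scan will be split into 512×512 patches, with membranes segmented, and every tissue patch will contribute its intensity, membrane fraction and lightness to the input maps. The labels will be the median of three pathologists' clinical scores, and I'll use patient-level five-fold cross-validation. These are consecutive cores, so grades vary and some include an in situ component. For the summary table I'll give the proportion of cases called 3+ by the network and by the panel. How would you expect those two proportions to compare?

In consecutive invasive cancers, I'd expect the panel to call roughly 10–15% 3+, so about 25–35 of your cases. Strong, complete membrane staining is the easiest pattern for your features to capture, and patient-level folds keep the comparison fair.

I do wonder about the in situ component, since pathologists score only invasive tumor and your network sees every patch. To create a false 3+, though, a core would need strongly positive DCIS beside invasive cancer that isn't 3+, and enough of it to dominate the maps. Only some cores contain DCIS, it is usually the smaller part, and its HER2 status generally matches the adjacent invasive tumor. That leaves perhaps a case or two, each worth about 0.4 percentage points. The network is also fitted to the panel's labels, which tends to anchor its overall rate, and most disagreements should be borderline 2+/3+ cases going in either direction.

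So I'd expect the two proportions to be very close, probably within two or three percentage points.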